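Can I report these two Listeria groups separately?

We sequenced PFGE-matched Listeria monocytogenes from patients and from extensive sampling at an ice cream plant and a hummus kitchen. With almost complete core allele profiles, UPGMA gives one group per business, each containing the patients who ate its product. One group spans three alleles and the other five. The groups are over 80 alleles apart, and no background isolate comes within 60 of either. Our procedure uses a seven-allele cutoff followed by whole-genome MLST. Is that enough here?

Yes. Treat them as two clusters and finish your normal procedure.

The question to ask before trusting a cutoff is whether distances to outsiders overlap, or nearly overlap, the distances among members. That can happen when separate businesses harbor very recent descendants of one strain. An isolate from the wrong business may then pass the cutoff, and UPGMA, which merges the closest groups first, may take it in ahead of a more divergent true member. In those circumstances you would judge membership from clades on an outgroup-rooted neighbor-joining tree.

Your largest internal distance is five, however, and everything outside either group is at least 60 away. With more than a tenfold margin, no outsider is competing for a place in either cluster. A few uncalled loci or a somewhat faster-changing branch would not bridge it, and changing the tree algorithm is very unlikely to change membership.

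Keep the UPGMA figure, run the scheduled whole-genome MLST confirmation, and give the distances within and between groups. Present each cluster with its own exposure and traceback evidence.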